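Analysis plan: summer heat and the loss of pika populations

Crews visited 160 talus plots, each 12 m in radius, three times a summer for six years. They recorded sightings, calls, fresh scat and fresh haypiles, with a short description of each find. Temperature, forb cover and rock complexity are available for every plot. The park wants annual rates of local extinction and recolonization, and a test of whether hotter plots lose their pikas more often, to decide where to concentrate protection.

On plots this small, a neighbor's call is easily placed inside the boundary, and "fresh" is a judgment that old scat or hay can pass. One mistaken record on a vacant plot can create a colonization followed by an extinction. Pooling everything as presence would tend to inflate turnover and could weaken the heat effect.

1. We will grade every observation from its description before fitting. Confident sightings, fresh mucus-bound scat, and fresh scat with a fresh haypile on the same visit are unambiguous. Other fresh scat, haypiles alone and calls are ambiguous. Old sign and calls not clearly inside score zero.

2. We will keep binary records by sign, grade, plot and visit.

3. Each plot gets one latent state per summer, initially z ~ Bernoulli(ψ), with logit(ψ) depending on habitat. Next summer's occupancy probability is z(1−ε) + (1−z)γ, where γ is colonization and extinction ε has a logistic regression on temperature.

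4. Each record follows y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with its own true and false detection probabilities. Unambiguous records have f = 0, so they confirm occupancy and let the model distinguish the two rates. This step matters most, since separating signs without allowing errors changes little.

5. We will keep the logistic regressions for p and f sparse, considering season for calls and forb cover for haypiles.

6. We will fit by MCMC, run posterior predictive checks for each sign, and report overall detection, 1−∏(1−p_s), and false detection, 1−∏(1−f_s).

7. We will compare turnover and the heat effect after refitting with f = 0, with pooled signs, and without the scat-plus-haypile rule, which rests on expert judgment.

We assume that signs are independent given occupancy and that confirmations are never wrong. If confirmations are scarce, we will simplify and vary the priors. True occupancy is unknown, so the refits measure sensitivity and cannot prove accuracy.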